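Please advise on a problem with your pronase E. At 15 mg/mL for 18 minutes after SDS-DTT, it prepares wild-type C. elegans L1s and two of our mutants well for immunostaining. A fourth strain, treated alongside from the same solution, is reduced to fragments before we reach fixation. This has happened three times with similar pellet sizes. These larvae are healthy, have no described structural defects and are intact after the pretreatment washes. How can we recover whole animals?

The fourth strain is most likely being over-digested, so shorten its pronase treatment. Strains with no visible defect can need anywhere from about 7 to 30 minutes, so judge each tube by eye. Your other three strains show that the enzyme solution is working properly.

1. Run a time course at 15 mg/mL, sampling at 3, 6, 9 and 12 minutes and watching a drop under the microscope. Stop as soon as fragments and dust-like single cells start to increase, while most larvae are still whole. Stopping earlier can leave them impermeable to antibody. Use this endpoint for all four strains.
2. If they fragment too quickly to control, try 5 and 7.5 mg/mL instead.
3. Stop each sample with a large volume of ice-cold L-15 containing serum, as digestion can continue during washing. Wash three times and fix immediately. Use gentle spins and wide-bore tips, and mix by flicking. If animals are whole at the end of digestion but broken after washing, handling is the main cause.
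4. If even mild digestion destroys them, halve the SDS-DTT time. Larvae can look intact after this step while already badly weakened.

Stain each condition with a dependable antibody, such as anti-histone H3, and choose the mildest that gives even internal staining. DAPI or Hoechst alone will not show whether antibodies can enter. Keep that co-stain when comparing strains, because they will have had different treatments.

If no condition gives both whole animals and good staining, omit pronase and freeze-crack on polylysine slides, followed by 5 minutes each in methanol and acetone at -20°C.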